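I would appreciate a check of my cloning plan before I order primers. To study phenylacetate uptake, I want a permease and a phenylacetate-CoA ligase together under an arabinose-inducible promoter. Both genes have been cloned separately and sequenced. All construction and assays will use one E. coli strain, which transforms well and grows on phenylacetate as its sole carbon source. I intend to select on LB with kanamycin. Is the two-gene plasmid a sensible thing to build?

Yes, build it as planned. Pairing an acid transporter with a CoA ligase can cause trouble when the host has no use for the resulting thioester. Leaky expression and traces of substrate in rich medium may then tie up CoA, and the pair may be recoverable only alongside a consuming enzyme. Your strain, however, grows on phenylacetate. E. coli does that by way of phenylacetyl-CoA, so it already has a route that breaks down this thioester and returns the CoA. You have no reason to add another gene.

1. Design primers that place both genes behind the promoter, each with its own ribosome binding site and with overlaps suited to your assembly kit.
2. Amplify the inserts and backbone with a high-fidelity polymerase. Remove the plasmid templates with DpnI, check the products on a gel and purify them.
3. Assemble the fragments and transform your strain. Plate on LB with kanamycin and no arabinose, and include a backbone-only control to show the background.
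4. Screen a handful of colonies by PCR across the junctions. Sequence the whole plasmid from two or three positives, and freeze a correct clone.
5. Check ligase activity by measuring phenylacetyl-CoA formation in extracts of induced cells. Use an empty-vector culture as the baseline, since the host has its own ligase.
6. Measure uptake at several phenylacetate concentrations, with and without arabinose, against a matching plasmid that lacks the permease. This separates the added transporter's contribution from native uptake and shows how much activity is present before induction.

If the first assembly fails, look at the ordinary causes, including overlap design, fragment quality and cell competence. Excess membrane protein can also burden cells, so begin your assays with modest induction.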